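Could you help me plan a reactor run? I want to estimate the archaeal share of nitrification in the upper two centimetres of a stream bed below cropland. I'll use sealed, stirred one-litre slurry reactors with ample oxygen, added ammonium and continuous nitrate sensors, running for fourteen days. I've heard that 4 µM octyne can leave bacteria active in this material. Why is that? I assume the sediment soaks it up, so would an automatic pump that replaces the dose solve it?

What you heard is right, and you should expect it in your reactors. In shallow agricultural stream sediment slurried with ammonium for two weeks, bacterial amoA multiplies and substantial nitrate forms under 4 µM octyne. That happens even with replenishment, so a pump won't entitle you to call the sensor signal archaeal.

Nobody knows the reason. Sorption is one candidate, and the makeup of the community is another. Partly inhibited bacteria probably produce most of the nitrate, perhaps with help from comammox organisms, which standard amoA primers miss. Heterotrophic nitrification is excluded because acetylene shuts production down.

Here is how I would run it.

First, assign replicate reactors to ammonium alone, ammonium with 4 µM octyne, ammonium with 6 µM acetylene, and no added ammonium. Repeat the whole set for any other depth, because the response to octyne can change down the bed.

Second, and most important, withdraw slurry from every reactor at the beginning and end, and quantify bacterial and archaeal amoA by qPCR. However often the sensors log, they cannot tell you whether the bacteria stopped. Look at bacterial growth, and don't be swayed if archaea start out ten times as numerous, since abundance doesn't measure activity.

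Third, take samples for nitrite and add any accumulation to nitrate production. Rates based on ammonium loss can be up to about threefold too low.

Finally, let bacterial growth determine the analysis. If there is none with or without octyne, keep the reactors running. If it occurs only without octyne, subtract as usual, noting that this doesn't resolve comammox. If it continues under octyne alongside nitrate production, use your next run for a dose series, which may or may not find a level that stops bacteria without harming archaea, and write up the present run as "octyne-resistant nitrification."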